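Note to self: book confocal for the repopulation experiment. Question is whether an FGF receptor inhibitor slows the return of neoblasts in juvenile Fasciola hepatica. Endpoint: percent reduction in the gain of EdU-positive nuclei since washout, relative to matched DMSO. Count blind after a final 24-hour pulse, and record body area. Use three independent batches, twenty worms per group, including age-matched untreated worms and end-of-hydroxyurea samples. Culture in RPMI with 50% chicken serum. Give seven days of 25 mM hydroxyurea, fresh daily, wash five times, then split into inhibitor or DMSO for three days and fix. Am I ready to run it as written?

The endpoint divides by the gain in EdU-positive nuclei in the DMSO worms, so everything rests on those worms recovering appreciably within three days. With the final pulse occupying the last 24 hours, cells must be making DNA between 48 and 72 hours after washout.

Are all worms that stop labelling under hydroxyurea in the same state? Some may hold arrested neoblasts that restart promptly. Others may have lost most of them, since prolonged replication stalling can kill cells or leave them permanently arrested. Both would look nearly blank at the end of treatment, yet only the first would be expected to rebound quickly. Seven days at 25 mM is a heavy exposure, and nothing in the note shows which state it produces at this age and in this serum.

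Would the controls rescue a poor recovery? The untreated worms show that the culture supports proliferation, and the end-of-hydroxyurea samples establish the baseline. They would explain a failure afterwards, but if the DMSO gain is near zero, the percent reduction becomes noise divided by noise. Three batches would simply repeat the problem.

Other sources of variation are better covered. Hydroxyurea is very soluble, so five washes make carryover unlikely, and daily replacement deals with its decay. Body area helps distinguish smaller worms from sparser labelling, while splitting after washout gives both arms the same history. Serum may bind some inhibitor, which would qualify a negative result, but that matters only once there is a recovery to inhibit.

The rebound may well happen, but it is the one untested requirement that could empty the whole experiment, and testing it takes about ten days with a few dozen worms.

Before booking the full confocal run, put one small batch through the exact schedule with DMSO alone, comparing labelling at washout and on day three. If the gain is large enough against worm-to-worm scatter to reveal a halving with twenty worms, run as written. If it is not, shorten the hydroxyurea exposure until suppression is followed by a clear rebound, and then add the inhibitor.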